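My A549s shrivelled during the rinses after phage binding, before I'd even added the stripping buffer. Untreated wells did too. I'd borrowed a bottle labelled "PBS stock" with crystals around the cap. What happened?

That bottle was almost certainly 10× PBS. Used undiluted, it draws water out of cells within moments, which explains the untreated wells too. The crystals fit, although any PBS can leave a crust.

- To confirm, ask the owner or check conductivity. A tenfold dilution should match ordinary PBS, at about 15 mS/cm.
- Repeat with fresh cells, since osmotic shock and high salt can alter both uptake and phage binding even if the cells recover.
- Use known 1× PBS, or dilute one part confirmed stock with nine parts sterile water and check that the pH is about 7.4.

Try the new buffer on a spare well first. PBS containing calcium and magnesium helps A549s stay attached through repeated rinses.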